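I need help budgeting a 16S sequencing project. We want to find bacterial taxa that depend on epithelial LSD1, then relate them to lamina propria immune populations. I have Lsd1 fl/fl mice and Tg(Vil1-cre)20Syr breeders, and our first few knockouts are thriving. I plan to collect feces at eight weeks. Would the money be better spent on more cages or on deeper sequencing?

Spend it first on the mice, because neither option recovers an effect that the animals never develop. Your Cre line tends to leave LSD1 in some 10-40% of the epithelium. Those areas retain Paneth cells and normal secretions, which could keep bacteria and immune cells near their usual state. Thriving is itself a clue, as fully deleted animals generally gain weight poorly and develop diarrhea.

Import Villin-Cre 1000, JAX 021504, and raise a small pilot. Roll the duodenum, jejunum, ileum and colon of several knockouts, stain for LSD1, and use stromal signal to confirm that staining worked. Count the share of crypts still positive in each roll. Commit to the cohort only if virtually none are. Include your present knockouts in this check, since other groups have had mixed results and compensation remains unproven.

After that, favor more independent litters and cages, with Cre-negative fl/fl siblings as controls. Keep intestine from every fecal donor, and confirm loss of LSD1 and of small-intestinal lysozyme-positive crypts before paying for libraries.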